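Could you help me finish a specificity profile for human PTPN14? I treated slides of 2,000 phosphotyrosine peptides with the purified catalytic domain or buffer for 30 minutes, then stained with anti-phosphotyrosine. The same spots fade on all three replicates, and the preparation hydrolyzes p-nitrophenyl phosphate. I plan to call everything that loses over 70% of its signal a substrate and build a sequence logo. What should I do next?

Hold the logo until you know why those spots fade. Enzyme covering the epitope, or a contaminant acting on the peptides, could give the same repeatable pattern despite your generic activity check.

1. Compare buffer, wild type and equally concentrated catalytic mutant, scoring well-stained spots as 1 − (treated/buffer). A dead enzyme can pass your cutoff at more spots than a live one. Follow up overlapping hits, since cysteine mutants can trap substrates.
2. Check that 100 µM orthovanadate and, separately, 600 µM soluble phosphopeptide protect the signal. Both may also block binding, so protection is not decisive.
3. Stain with anti-PTPN14 to locate retained enzyme.
4. Before phosphotyrosine staining, wash enzyme and buffer slides in 6 M then 3 M urea, 20 minutes each, and rinse with water. Signal that returns was masked.
5. Above all, demonstrate product in solution. Run time courses on leading hits, a random non-hit and a known substrate, quench with 1% trifluoroacetic acid, and measure both peptide forms by HPLC.

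Meanwhile, describe the hits as candidates with reduced staining.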